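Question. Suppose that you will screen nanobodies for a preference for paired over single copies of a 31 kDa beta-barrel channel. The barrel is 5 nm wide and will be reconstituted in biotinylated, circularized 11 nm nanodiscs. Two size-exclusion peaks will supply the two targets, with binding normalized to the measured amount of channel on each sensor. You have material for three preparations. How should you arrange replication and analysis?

Model answer. Unequal sensor loading is the obvious worry, but normalizing to channel already addresses it.

The weaker point is that the targets are identified solely by how they travel. Migration depends on shape and total composition together, so a particle with more of one component can behave like a smaller one. In selections for self-cleaving DNA, for instance, intact strands can fold tightly enough to run with the shorter, cut product, and get collected as catalysts.

Here the compact particle is the disc with two barrels. If it is taken for the single-copy target, every preference will be inverted, and three preparations will merely agree on the wrong nanobodies.

For this channel, two-copy discs can leave the column after one-copy discs, at about the volume of one-copy discs with a 9 nm scaffold. The likely explanation is that the belt fixes the perimeter, so the added barrel takes the place of lipid.

The design should therefore begin with identification. Collect the peaks separately, and count channels in cryo-EM class averages before screening. In every preparation, also measure the channel-to-scaffold molar ratio on a calibrated gel, expecting 0.5 for singles and 1 for pairs. Then treat the preparations as three independent replicates, comparing binding within each by measured copy number.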